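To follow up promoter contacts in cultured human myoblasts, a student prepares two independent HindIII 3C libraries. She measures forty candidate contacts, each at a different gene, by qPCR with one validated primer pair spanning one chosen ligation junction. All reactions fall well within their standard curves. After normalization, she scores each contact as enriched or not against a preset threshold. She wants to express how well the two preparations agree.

These data arise when crosslinked fragments are cut and ligated, and a primer pair amplifies one particular junction. For assay i in replicate r, write the signal as y(i,r) = m(i) + e(i,r), its expected abundance plus error.

In Capture Hi-C, a caller searches many sparsely sampled fragments, so error also changes which fragment gets reported. Exact matching then understates reproducibility, by an amount that depends on the caller. A tolerance drawn from nearest-call distances, typically 20 kb, recovers matches but blurs individual enhancers. Labs report mixed results, so anyone using it should check their own distances.

Here, the primers fix i before anything is measured. Error can change y, but it cannot move the result to a neighboring fragment. The positional difference between replicates is zero, and ordinary exact matching follows.

Pair the results by assay. If a contacts are enriched in both preparations and d in neither, overall agreement is (a + d)/40. Report the full two-by-two table, and plot the paired log signals to see whether disagreements lie near the threshold.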